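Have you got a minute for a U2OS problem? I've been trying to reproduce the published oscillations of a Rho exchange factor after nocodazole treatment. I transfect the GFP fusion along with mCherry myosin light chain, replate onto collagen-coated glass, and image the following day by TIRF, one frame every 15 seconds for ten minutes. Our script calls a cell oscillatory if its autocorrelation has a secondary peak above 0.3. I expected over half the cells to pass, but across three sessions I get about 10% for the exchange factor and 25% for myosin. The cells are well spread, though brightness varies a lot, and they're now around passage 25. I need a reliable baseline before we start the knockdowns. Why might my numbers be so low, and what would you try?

My best bet is that the cells are pulsing weakly and your scoring then misses some that do pulse. Myosin passing in only 25% suggests the problem goes beyond detecting the exchange factor. Before changing anything, watch twenty movies, make kymographs, and plot the autocorrelation score against GFP brightness. Visible pulses in failing cells point to the script, while passes confined to one brightness range point to expression.

Expression is my first suspect, given your variation. The exchange factor is part of the oscillator, so too little may not drive pulses and too much can hold Rho steadily active. Try a fourfold range of DNA amounts, then fix a brightness window for all later experiments.

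Next, check the nocodazole. If this is GEF-H1, the effect depends on its release from microtubules, so the filamentous GFP pattern should disappear. Use a fresh aliquot, match the paper's dose and timing, and film the same cells before and after. Match the serum conditions too, and confirm 37 °C at the dish, since both affect contractility.

For the analysis, these pulses are local and often irregular, so a secondary peak above 0.3 is demanding. With periods of a few minutes, ten minutes also holds very few cycles. Record for 20 to 30 minutes at ten-second intervals with focus lock, measure regions a few microns across, and remove bleaching trends. Check that the published percentage used the same criterion, because counting peaks can give a very different answer.

If the cells still look quiet, thaw an early vial and test for mycoplasma, although passage 25 alone wouldn't worry me much. A stable or inducible line sorted for modest expression is the fallback if transfection remains too variable.

For the knockdowns, I'd use pulse amplitude and frequency per cell, which are more sensitive than a pass rate. Start once nocodazole separates clearly from DMSO in three sessions of about 30 cells per condition.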